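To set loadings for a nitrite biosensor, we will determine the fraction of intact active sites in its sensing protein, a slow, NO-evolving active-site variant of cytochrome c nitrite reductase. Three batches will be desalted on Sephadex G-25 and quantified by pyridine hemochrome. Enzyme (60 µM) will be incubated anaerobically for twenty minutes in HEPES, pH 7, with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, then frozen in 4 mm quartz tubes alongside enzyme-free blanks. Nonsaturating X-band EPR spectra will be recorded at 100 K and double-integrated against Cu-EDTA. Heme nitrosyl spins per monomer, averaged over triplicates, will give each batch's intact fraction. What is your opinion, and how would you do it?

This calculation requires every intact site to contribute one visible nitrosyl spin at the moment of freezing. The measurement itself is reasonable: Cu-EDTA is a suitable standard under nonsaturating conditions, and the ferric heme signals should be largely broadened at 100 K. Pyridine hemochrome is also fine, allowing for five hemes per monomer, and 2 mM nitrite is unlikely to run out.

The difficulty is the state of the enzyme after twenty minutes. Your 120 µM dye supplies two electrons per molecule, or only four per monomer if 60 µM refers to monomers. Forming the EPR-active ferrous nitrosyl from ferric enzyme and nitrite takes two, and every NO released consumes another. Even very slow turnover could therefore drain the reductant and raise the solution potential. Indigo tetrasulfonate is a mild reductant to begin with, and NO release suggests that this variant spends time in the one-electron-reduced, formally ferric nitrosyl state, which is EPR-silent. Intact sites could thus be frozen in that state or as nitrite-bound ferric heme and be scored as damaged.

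Can the sites be kept full without spending more electrons? Dithionite might carry reduction beyond the nitrosyl, and extra nitrite or time cannot help once the dye is spent. But NO loss is a dissociation, so plenty of free NO should push it backward, refilling reduced hemes and slowing the turnover that drains the dye. Because this variant is slow, I also would not assume that twenty minutes completes formation.

As written, the assay risks understating every batch and overloading the sensor, and neither blanks nor triplicates would show it. I would reduce as planned, then add about 2 mM diethylamine NONOate as an NO donor, keeping the tubes capped and anaerobic. I would also freeze successive aliquots until the spin count stops rising, and take the intact fraction from that plateau.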